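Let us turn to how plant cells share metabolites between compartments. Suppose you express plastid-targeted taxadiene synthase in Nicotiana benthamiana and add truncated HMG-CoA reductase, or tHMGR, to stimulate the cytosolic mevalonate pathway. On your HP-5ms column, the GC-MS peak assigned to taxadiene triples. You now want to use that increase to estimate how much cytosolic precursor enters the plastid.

A peak can hold two compounds. In this plant, tHMGR raises a native substance that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Your tripling may therefore involve no extra taxadiene and no transport at all. Before calculating anything, express tHMGR without the synthase. Take full scans and look for that substance's additional ions, 218, 203, 175 and 147, on the peak's leading edge. Then separate the two chromatographically and measure taxadiene alone. Only an increase that survives this gives you a reason to consider exchange between compartments.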